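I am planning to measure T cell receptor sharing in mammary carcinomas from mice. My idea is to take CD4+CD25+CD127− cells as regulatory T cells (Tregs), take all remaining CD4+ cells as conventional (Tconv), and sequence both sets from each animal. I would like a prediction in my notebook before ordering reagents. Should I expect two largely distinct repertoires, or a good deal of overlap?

"All remaining CD4+ cells" includes anything positive for both CD25 and CD127. In human breast tumors, such cells can express an activated Treg program and share clones with Tregs, and calling them Tconv can raise the overlap. That knowledge comes from patients, so in my mice it is a risk to test, and it gives me no number to predict.

I will therefore divide the remainder into CD25− and CD25+CD127+ cells and sequence three sets per tumor. I will also stain an aliquot for Foxp3, CCR8 and CTLA4 to compare the sets within each animal. If the double-positives look like Tregs, I will write "Treg-like" and leave their ancestry open.

For each mouse, I will divide shared clonotypes by all clonotypes in the two compared sets, first using only CD25− cells as Tconv and then adding the double-positives. A clear move up or down will tell me that the gate affects the answer. Sharing may be substantial either way. I am ordering enough reagents for three libraries per mouse.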